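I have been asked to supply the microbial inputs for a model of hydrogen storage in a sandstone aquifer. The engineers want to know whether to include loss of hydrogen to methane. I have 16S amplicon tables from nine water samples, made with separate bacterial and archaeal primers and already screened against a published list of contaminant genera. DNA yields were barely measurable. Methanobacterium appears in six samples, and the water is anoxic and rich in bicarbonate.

First I need blanks sequenced with the archaeal primers, because the loss term assumes these methanogens live in the aquifer. Methanogens also turn up in extraction blanks, and with so little DNA, stray templates could supply many of my reads. The published lists come mainly from bacterial surveys, so Methanobacterium could pass whatever its origin. Suitable chemistry would only make a contaminant more convincing.

I will request the field, extraction and no-template controls, including any that gave no band. Blanks run only with bacterial primers cannot answer this. If none were kept, leftover reagents from the same lots offer a partial check.

Then I will return to the unfiltered tables and compare each exact methanogen variant's counts and prevalence between samples and controls. Where they overlap, I will check whether a rich neighboring sample leaked into the blank.

Variants that recur in the water and are absent from suitable controls are probable residents and justify including the term, ideally backed by cultures. Otherwise, I will ask for model runs with and without it, since the detection could still be real.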